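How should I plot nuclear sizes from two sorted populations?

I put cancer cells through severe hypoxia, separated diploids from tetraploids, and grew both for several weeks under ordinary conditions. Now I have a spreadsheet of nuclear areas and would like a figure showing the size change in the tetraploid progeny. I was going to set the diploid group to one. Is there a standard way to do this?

Set never-hypoxic diploids of the same passage to one, or unexposed parental cells if you have no such fraction. Your sorted diploids were exposed too. Such cells can look normal initially, then acquire large nuclei within roughly six to ten passages, while unexposed diploids keep their size. You may therefore have two enlarged, overlapping populations, and dividing one by the other would cancel most of the effect.

Image the reference under the same conditions and plot log2(area / reference median), which puts normal size at zero. Pick one set of bins from all the data, allowing for large nuclei in both exposed groups. Quote each group's median ratio and its share above the reference's 95th percentile.

Also run DNA cytometry on every fraction now, since the flask labels describe sorting day. Early images can reveal which group shifted and whether the reference stayed put. Purity records and repeat sorts help distinguish delayed change from tetraploid contamination. The evidence for this behavior comes from a single line, so check it in yours.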